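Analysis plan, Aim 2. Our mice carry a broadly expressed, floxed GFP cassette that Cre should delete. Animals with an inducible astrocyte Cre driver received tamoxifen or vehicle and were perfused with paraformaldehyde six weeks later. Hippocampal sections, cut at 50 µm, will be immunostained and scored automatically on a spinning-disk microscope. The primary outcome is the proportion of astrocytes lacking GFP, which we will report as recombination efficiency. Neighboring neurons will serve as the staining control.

Before scoring deletion, we will establish that astrocytic GFP is detectable in vehicle animals. Fixed astrocytes can stain faintly beside bright neurons, probably through epitope masking, so the neuronal control could pass while unrecombined astrocytes are scored as deleted.

Adjacent sections from every animal, including GFP-free controls, will be allocated to heating or no heating. Heating will precede blocking and consist of 15 minutes at 80°C in 0.1 M Tris (pH 8.0) with 50 mM glycine. After cooling and rinsing, both arms will receive identical anti-GFP and anti-GFAP staining and imaging. Each arm's threshold will come from its own GFP-free tissue.

We will calculate double-positive cells divided by all GFAP-positive cells. If heating raises this fraction in vehicle animals, with blank controls and intact morphology and GFAP staining, tamoxifen and vehicle groups will both be scored on heated sections. If it adds nothing, we will omit it. This check is necessary because support for the treatment is limited and qualitative, and no correction factor exists.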